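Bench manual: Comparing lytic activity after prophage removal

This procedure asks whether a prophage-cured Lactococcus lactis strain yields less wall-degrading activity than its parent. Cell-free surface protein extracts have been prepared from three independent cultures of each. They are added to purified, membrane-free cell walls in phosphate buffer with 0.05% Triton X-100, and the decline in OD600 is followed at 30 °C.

The standard Triton assay at 30 °C has a weakness with intact cells: detergent can conceal membrane-dependent strain differences. Those comparisons call for crossing detergent with temperature, especially to include plain buffer at 37 °C. Here, however, extracts act on purified walls. There is no membrane to permeabilize, so use the standard assay.

1. Match the extracts for total protein, so that unequal loading cannot mimic a strain effect.
2. Add them to a single batch of walls in the usual Triton buffer, because substrate batches can vary. Include walls with extraction buffer alone to reveal settling or background clearing.
3. Follow OD600 at 30 °C, mixing before each reading to keep the walls suspended.
4. Calculate percentage clearing as 100 × (1 − ODt/OD0) from blank-corrected values. Take the initial slope, before substrate runs low, and subtract the control slope.
5. Judge the strain difference against variation among extracts, and repeat another day to confirm it.

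Report the outcome as extractable hydrolase activity, since whole-cell autolysis was not measured.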